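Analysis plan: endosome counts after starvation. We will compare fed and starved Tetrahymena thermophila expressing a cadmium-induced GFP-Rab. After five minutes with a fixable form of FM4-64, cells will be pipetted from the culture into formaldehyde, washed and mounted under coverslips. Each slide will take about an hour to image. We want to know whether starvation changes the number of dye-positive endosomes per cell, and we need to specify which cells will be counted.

Cell selection needs extra care when live Tetrahymena are held in polymer under a coverslip, because they can develop apparent multivesicular phagosomes that collect dye and could be counted as endosomes. Our cells will be fixed directly from culture, so they cannot build new compartments during the hour on the slide.

We will therefore use ordinary sampling. Cells with normal food vacuoles or posterior clumps of endosomes will stay in the sample. We will visit evenly spaced fields and count endosomes in every intact, focused cell, using identical settings for both groups.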